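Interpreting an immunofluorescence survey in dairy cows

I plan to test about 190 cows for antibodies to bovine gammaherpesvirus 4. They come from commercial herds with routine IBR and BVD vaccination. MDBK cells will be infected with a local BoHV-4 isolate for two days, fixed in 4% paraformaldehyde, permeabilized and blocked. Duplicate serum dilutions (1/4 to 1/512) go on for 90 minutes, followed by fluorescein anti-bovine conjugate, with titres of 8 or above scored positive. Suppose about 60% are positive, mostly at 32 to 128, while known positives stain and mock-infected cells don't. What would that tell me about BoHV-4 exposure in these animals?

Indirect immunofluorescence detects serum antibodies that bind viral proteins in fixed, infected cells. Staining by known positives shows that the antigen survived preparation, while dark mock-infected cells argue against antibodies to the cells themselves or nonspecific conjugate binding.

Vaccination is the obvious alternative to consider, since IBR is also caused by a herpesvirus. However, BoHV-1 is an alphaherpesvirus, antigenically distant from BoHV-4, and BVD virus is unrelated. Weak cross-reactivity would tend to give titres near the cutoff, whereas most of yours are 4 to 16 times higher, and about 40% of cows from these vaccinated herds are negative. Vaccination is therefore an unlikely explanation.

Your result would indicate widespread natural exposure, with about 114 of the 190 cows having been infected. The 95% confidence interval is roughly 53 to 67%, and wider if positives cluster by herd. Because BoHV-4 establishes latency, these cows are probably persistent carriers, although a single titre does not date the infection or demonstrate current shedding or disease.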